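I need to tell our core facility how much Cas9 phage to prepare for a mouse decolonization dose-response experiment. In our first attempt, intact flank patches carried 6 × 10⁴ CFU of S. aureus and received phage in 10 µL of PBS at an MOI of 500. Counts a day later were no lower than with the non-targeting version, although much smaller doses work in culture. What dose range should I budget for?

Most people would begin by ordering ten or a hundred times more phage. However, 10 µL of PBS is gone from skin in about 15 minutes, and bacteria probably need to stay hydrated for hours to express Cas9 and die. Your result therefore sets no reliable lower limit on the dose.

Hold the large order and retest MOI 500 in hydrogel. Each site needs 500 × 6 × 10⁴ = 3 × 10⁷ particles, supplied as 10 µL at 3 × 10⁹ per mL in about 40 µL of sterile gel. Confirm beforehand that the gel spares both phage and strain. Spread it across the patch, leave it wet, and check that moisture outlasts the killing time in culture, adding gel in every group if necessary.

Include phage-free gel, non-targeting phage in gel, and both phages in PBS, because the benefit of gel rests on little evidence. Within each vehicle, subtract targeting from non-targeting mean log₁₀ CFU. If gel reveals killing, budget for a series around MOI 500 in gel. Escalate only if sites that stayed moist still show none.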